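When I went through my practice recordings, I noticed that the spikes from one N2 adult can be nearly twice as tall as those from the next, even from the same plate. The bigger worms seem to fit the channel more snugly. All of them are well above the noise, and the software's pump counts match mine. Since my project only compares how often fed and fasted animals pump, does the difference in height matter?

No, it doesn't matter for your comparison. Spike height depends heavily on the seal around the worm, and a snugger fit lets less current leak past, giving a larger recorded voltage. A twofold spread is unremarkable. Pump rate only requires that each pump is detected, and your manual counts show that it is.

Fasted animals may be thinner and give smaller spikes, so check a few of their traces by eye during the first real session. If those counts match too, keep the same detection settings for both groups and carry on.

A few other things will affect your result more:

- Match ages by picking L4s the day before, and keep the fasting period fixed.
- Alternate fed and fasted animals within each session, at the same temperature.
- Keep the time off food and the settling time consistent, because fed worms start fasting as soon as you wash them.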